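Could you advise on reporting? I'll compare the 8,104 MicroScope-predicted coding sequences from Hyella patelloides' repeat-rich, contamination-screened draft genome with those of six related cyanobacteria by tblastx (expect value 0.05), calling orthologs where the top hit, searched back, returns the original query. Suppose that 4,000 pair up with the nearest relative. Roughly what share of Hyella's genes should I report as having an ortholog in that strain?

The detail that stands out is the repeat-rich genome, because transposases and other mobile elements can match copies in another strain without being true orthologs. Your reciprocal requirement largely contains this, though. If a hundred near-identical Hyella transposases hit the same gene in the relative, that gene returns only one of them, so each family contributes one or a few pairs. Even a generous allowance of 100 to 200 such pairs would only lower the share from 49% to about 47 or 48%. It would take around 800 to bring it down to 40%, which is implausible with one-to-one matching. The permissive expect value matters little for a similar reason, since weak chance matches are seldom each other's best hit.

Report that about half of Hyella's predicted genes (4,000 of 8,104, or 49%) have a putative ortholog in that strain, as defined by reciprocal best tblastx hits.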